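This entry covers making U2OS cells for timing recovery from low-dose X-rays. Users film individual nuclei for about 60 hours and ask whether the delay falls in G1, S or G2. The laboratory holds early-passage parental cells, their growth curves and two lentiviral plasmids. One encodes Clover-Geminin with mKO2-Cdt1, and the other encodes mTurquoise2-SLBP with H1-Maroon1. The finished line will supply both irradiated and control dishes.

1. Remove H1-Maroon1 before packaging. It is tempting to keep this always-visible marker and sort on it, but stable lentiviral expression can impair U2OS proliferation, adding a delay unrelated to radiation. It reports chromosome condensation, and the remaining reporters suffice for G1, S and G2. Verify the EcoRI sites on the SLBP plasmid map, digest, gel-purify the backbone, religate and sequence across the join.

2. Insert SV40-driven resistance cassettes at the MluI sites, using neomycin for SLBP and hygromycin for Geminin/Cdt1. Every remaining color oscillates, so a dark cell may still carry the vector.

3. Package each vector separately and transduce with both. Select for four to seven days, beginning around 200 µg/mL G418 and 150 µg/mL hygromycin. Sensitivity varies, so adjust from kill curves.

4. Sort asynchronous cells at least 48 hours after splitting, so all stages are represented. Plot Geminin against SLBP, color by Cdt1 and collect along the cycling path. G1 shows low Geminin, moderate SLBP and modest Cdt1. Geminin rises through S and peaks in G2, while SLBP drops toward mitosis.

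5. Exclude Geminin-low cells brightest for both Cdt1 and SLBP. They look like excellent G1 expressers but are often quiescent or senescent. Place the boundary by staining a parallel culture for low Ki67, high p21 and enlarged nuclei.

6. Freeze early stocks. Replace working cultures within a month with thawed, re-sorted cells to guard against drift.

7. Segment on the three channels merged, since none is always visible. Subtract background from a perinuclear ring, and review divisions, where nuclei can be lost.

8. Before irradiating, compare growth with parental cells, check gates against DNA content and record a full-length pilot. Evidence for the histone effect is limited, and its size and mechanism are unsettled. Anyone needing a chromatin marker should test it against a line without it.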